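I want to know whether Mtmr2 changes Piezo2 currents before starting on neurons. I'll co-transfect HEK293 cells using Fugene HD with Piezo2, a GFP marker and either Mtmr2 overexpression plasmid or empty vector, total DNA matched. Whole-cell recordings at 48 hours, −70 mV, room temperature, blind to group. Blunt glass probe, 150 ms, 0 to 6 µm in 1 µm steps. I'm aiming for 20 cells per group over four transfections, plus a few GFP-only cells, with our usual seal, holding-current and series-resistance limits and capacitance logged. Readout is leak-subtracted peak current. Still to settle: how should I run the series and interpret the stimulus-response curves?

Probe travel only represents indentation if every cell has the same starting point. A 1 µm offset matters on a steep curve, but with zero defined consistently relative to contact and the operator blinded, such errors should add scatter without favouring either group.

Endogenous Piezo1 could also contribute current. In HEK293 cells, however, poking responses are usually small beside those from overexpressed Piezo2, and the GFP-only cells will show that background. Neither concern undermines the comparison.

The series can run as planned. Interleave groups each day, keep probe angle and speed fixed, and apply ascending steps roughly 10 seconds apart for recovery. Retain nonresponders that pass the quality limits, and treat steps after seal loss as missing. Plot peak current against displacement, check it against current density, and compare whole curves with a mixed model accounting for cell and transfection. Extract threshold and inactivation time constant too. A lower curve with Mtmr2 indicates reduced Piezo2 current, and a higher one enhancement. A horizontal shift with altered threshold suggests changed mechanical sensitivity, whereas scaling at unchanged threshold suggests a change in available channels or current per channel. Without a plateau, report the response at 6 µm without calling it maximal. A consistent difference would justify moving to neurons.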